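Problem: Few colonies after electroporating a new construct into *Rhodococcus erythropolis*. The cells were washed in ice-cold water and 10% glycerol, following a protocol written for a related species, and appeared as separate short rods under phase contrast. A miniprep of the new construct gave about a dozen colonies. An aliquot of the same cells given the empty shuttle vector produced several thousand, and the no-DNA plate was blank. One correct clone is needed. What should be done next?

Screen the colonies you have, and keep preparing the cells on ice.

A borrowed cold protocol deserves suspicion when a soil actinomycete clumps during washing and transforms poorly even with a trusted plasmid. Room-temperature washes can help such a strain. These cells, however, stayed separate and readily took up the empty vector, so the preparation is sound. The shortfall points to the new construct or its DNA sample.

Restreak several colonies on selective agar and test them by PCR across an insert junction. Retest any resistant clone that comes up negative using extracted DNA, since these cells can lyse poorly. Then confirm the insert in a positive clone by sequencing. One verified clone completes the job.

If none is correct, measure the miniprep's concentration, check it by restriction digest, and remove residual salt. Electroporate equal molar amounts of construct and empty vector into cells made the usual way. If the gap persists with clean DNA, consider the plasmid's size, restriction of the insert by the host, or a burden from its expression.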